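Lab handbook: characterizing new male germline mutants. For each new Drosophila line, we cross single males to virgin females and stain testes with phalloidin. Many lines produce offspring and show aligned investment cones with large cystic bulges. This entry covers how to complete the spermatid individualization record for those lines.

1. Record the line as unresolved. Good cysts supply sperm, and cones can travel without enclosing spermatids, so about half the cysts could be failing. How often this happens is unknown.
2. Examine testis cross-sections from several mutant and control males, aged two to four days, by transmission electron microscopy, which resolves membranes.
3. Score only mature cysts, because immature ones normally share cytoplasm.
4. Score membrane enclosure and cytoplasm removal separately, because enclosed spermatids can retain cytoplasm.
5. Enter "normal" only if both defect fractions per male match controls within a preset margin.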